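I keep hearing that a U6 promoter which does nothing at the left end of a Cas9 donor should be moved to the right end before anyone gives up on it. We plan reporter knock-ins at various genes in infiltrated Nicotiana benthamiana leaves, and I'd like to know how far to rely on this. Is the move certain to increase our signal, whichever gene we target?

No, but it is the first thing to try. In infiltrated leaves, U6 on the right roughly quadruples knock-in signal, while U6 on the left makes no detectable difference. That contrast is established only at NbPGK, so the better end could differ at your genes.

For each target, run forward-left U6, reverse-right U6 and promoterless donors together, with and without nuclease to account for any signal from unintegrated donor. Reserve the Cas9 variant vCas9 or donor tethering for targets where neither end helps. Expect right to lead, and adopt the placement that most increases nuclease-dependent signal.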